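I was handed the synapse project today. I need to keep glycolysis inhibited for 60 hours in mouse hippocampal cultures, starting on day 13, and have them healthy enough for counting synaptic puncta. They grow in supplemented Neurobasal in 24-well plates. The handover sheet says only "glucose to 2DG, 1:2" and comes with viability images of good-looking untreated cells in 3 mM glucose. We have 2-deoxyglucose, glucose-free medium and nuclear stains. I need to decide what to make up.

My first thought is 3 mM glucose with 6 mM 2DG, but those images only tell me what the cells tolerate without a competitor. The ratio leaves out what matters here, the absolute glucose concentration. At 1:2, dilute mixtures tend to kill more neurons despite containing less drug, while 10/20 mM can spare them.

Can I make sense of that? With glucose G and inhibitor D, competitive flux is v = Vmax × G / (Km + G + Km × D/Ki), where Km and Ki are the respective half-saturation constants. Setting D = 2G gives v = Vmax / (Km/G + 1 + 2Km/Ki). Transporter Km values are millimolar, so flux falls as I dilute through this range. A small supply also runs out sooner. Flux might drop below what survival requires, though that explanation is untested.

I will work in this order.

1. I'll test 10, 5, 3 and 1 mM glucose alone for the full 60 hours, since low glucose could do some damage itself.
2. I'll pair those levels with 20, 10, 6 and 2 mM 2DG. Sister wells will get identical glucose, with mannitol standing in for the drug.
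3. I'll score death as propidium iodide-positive nuclei per Hoechst-positive nucleus, comparing sister wells across separate dissections.
4. I'll pick a mixture that adds no death and track it out to 96 hours. If it fails, I'll try extra glucose and resist diluting everything.
5. I'll look for a drop in NADH/NAD+ after about two hours in that same mixture. Survival alone cannot tell me whether the drug worked.

I expect to end up at 10/20 mM, but there is too little evidence to trust a particular cutoff. If I change density, well volume, glial content or other fuels, I'll titrate again. The revised handover sheet will state both concentrations.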